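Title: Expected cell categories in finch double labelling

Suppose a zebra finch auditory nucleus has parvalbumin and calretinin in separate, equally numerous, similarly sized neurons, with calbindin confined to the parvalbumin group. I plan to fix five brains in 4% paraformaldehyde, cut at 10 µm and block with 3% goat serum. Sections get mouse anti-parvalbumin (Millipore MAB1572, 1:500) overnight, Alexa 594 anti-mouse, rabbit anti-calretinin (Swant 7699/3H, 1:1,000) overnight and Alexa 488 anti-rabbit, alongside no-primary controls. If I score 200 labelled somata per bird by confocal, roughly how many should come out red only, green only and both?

I start with two soluble proteins in separate cells. Paraformaldehyde crosslinks them in place, so any loss should dim a soma without labelling its neighbour. Cutting at 10 µm leaves cell fragments, but similarly sized populations should be sampled about equally, and confocal sectioning should resolve most overlapping profiles.

Next I ask where the antibodies could go. Calbindin is closely related to calretinin, so if the rabbit antiserum recognised finch calbindin, my parvalbumin cells would also turn green. That would require binding strong enough to score as positive at 1:1,000, and my no-primary controls would not reveal it. However, this antiserum is a well-established reagent that distinguishes calretinin from calbindin, and both proteins are highly conserved in birds, so I think substantial cross-reaction is unlikely. I have no particular reason to expect the parvalbumin monoclonal to label calretinin cells either.

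At detection, mouse and rabbit primaries give each secondary its own target, and Alexa 488 and 594 separate well with sequential scanning, so little signal should end up in the wrong channel.

I therefore expect roughly 100 red-only, 100 green-only and essentially no double-labelled somata per bird, allowing for an occasional apparent double where cells overlap.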